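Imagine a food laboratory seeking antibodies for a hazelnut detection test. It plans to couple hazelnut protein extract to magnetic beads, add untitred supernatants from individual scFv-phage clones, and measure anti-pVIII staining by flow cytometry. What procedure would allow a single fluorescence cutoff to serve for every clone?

Each reading sums scFv binding and particle background. One cutoff therefore requires background that barely changes with phage yield. On rabbit aorta-extract beads, centrifuging before anti-pVIII inflates background at high titres, whereas staining first keeps it low across 10^8 to 10^10 pfu/mL.

Staining first is thus the starting point for hazelnut. Give the unwashed mixture 1 µg/mL anti-pVIII for an hour at room temperature, then spin, rinse once with PBS and add the secondary. Confirm that scFv-free phage read evenly over that range on your beads, then set the cutoff at double their average.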